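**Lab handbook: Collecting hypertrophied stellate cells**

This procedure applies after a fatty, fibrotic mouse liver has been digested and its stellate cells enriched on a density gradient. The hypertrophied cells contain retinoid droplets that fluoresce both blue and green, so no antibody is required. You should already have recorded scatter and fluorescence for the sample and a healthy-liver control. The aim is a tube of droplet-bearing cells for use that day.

1. Display green-bright singlets on linear side scatter, because a logarithmic axis compresses the bands.
2. Prefer 561 nm scatter, which avoids any contribution from fluorescence excited at 488 nm.
3. Test-sort the medium and high bands and inspect them, because this boundary has had little testing across models and sorters.
4. Cap scatter where opaque cells start to dominate, and collect the medium band. The highest-scatter cells mostly emerge without discrete droplets, yet pass fluorescence purity checks.
5. Allow two to three times your requirement before handling losses, because only about half will be intact.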